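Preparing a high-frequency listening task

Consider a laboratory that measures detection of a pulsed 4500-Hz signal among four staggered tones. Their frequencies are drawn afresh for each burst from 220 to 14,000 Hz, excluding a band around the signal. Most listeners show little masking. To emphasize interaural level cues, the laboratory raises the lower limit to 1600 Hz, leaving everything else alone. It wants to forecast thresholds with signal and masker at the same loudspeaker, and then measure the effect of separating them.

Masking by a few random tones depends heavily on whether the listener can hear the signal as a separate stream. A broad range often makes this easy, whereas three octaves around the signal can produce as much masking as tones inside the protected band. The density formula, 10 log10(old width/new width), with widths in octaves excluding that band, captures only a few decibels of the change.

Plan instead for a rise of roughly 20 dB, with smaller differences between listeners. This figure has limited support, so refine it locally. Measure each listener in quiet, then with tones within a third of an octave of the signal, keeping count, level and timing unchanged. Use the latter threshold as the first forecast and start staircases above it. Interleave both ranges, adding a condition matched in tones per octave to distinguish bandwidth from density.

Calculate spatial release as co-located minus separated threshold within each range. A baseline near quiet leaves little to release, but heavy masking does not guarantee a benefit, particularly with high-frequency maskers.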